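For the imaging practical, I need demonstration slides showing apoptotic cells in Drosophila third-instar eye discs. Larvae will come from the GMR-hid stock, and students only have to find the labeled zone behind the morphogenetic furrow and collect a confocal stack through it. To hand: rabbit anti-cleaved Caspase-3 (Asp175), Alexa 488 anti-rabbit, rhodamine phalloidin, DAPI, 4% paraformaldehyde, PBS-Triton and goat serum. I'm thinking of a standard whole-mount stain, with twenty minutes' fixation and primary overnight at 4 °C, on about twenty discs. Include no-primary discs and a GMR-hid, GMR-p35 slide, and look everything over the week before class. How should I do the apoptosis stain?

GMR drives hid in thousands of cells behind the furrow, whereas a normal third-instar eye disc has only scattered dying cells. The induced signal should therefore greatly exceed the natural background and form a zone that students can find easily. The disc is only tens of micrometres thick, so twenty minutes of fixation and an overnight primary in detergent allow ample penetration. At 1 micrometre spacing, a stack needs about forty sections and a few minutes. Even losing half of twenty discs leaves ten specimens.

The p35 slide depends on a different balance. Hid removes DIAP1 inhibition, releasing the initiator caspase Dronc, which cleaves the effectors DrICE and Dcp-1. P35 inhibits those effectors after cleavage but does not inhibit Dronc. The antibody, raised against a mammalian cleavage site, detects Dronc-dependent epitopes in flies, and these need not belong to an active effector. Production of the epitope thus continues under p35, while its removal through cell death and clearance falls nearly to zero.

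The furrow advances about one column every two hours, so posterior cells have had up to a day or more to accumulate label. The GMR-hid, GMR-p35 discs are consequently likely to stain, possibly more broadly than the demonstration discs, even though their cells survive. Presented as a negative control, that slide would make a successful stain look nonspecific, and discovering this a week before class would leave less time to raise replacement larvae.

None of this undermines the GMR-hid slides, where the labeled zone really does contain dying cells. No-primary discs reveal secondary binding and autofluorescence, and the tissue ahead of the furrow, where GMR is inactive, supplies a low-signal comparison exposed to the same primary. Those are sufficient for an exercise in locating and imaging a zone.

Stain the GMR-hid discs as proposed, with goat serum blocking, Alexa 488 detection, phalloidin and DAPI, and keep the no-primary discs and the advance inspection. Leave out the p35 slide and use the anterior of each disc as the negative comparison.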